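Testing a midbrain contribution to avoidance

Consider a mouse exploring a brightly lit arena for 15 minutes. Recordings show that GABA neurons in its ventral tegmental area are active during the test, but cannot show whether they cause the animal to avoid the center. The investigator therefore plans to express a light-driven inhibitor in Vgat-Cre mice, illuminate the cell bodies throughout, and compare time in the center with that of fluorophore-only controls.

An inhibitor must keep working for as long as the behavior is measured. For these neurons in awake mice, the preferred tool is eNpHR3.0, which can maintain suppression for half an hour under approximately 10 mW of 532 or 561 nm light. Although eArch3.0 generates large currents, its effect can decline during the first minute. Unchanged avoidance might then be mistaken for evidence that the neurons play no part.

The cause of this difference is unknown, the evidence is modest, and not all laboratories find the same thing. Investigators should therefore measure persistence themselves, since neither brief responses nor photocurrents from another preparation can establish it.

Record responsive units through 15 minutes of illumination, and express firing as a percentage of light-off firing under the same arena conditions. Resolve the first minute into seconds and the remainder into minutes. Compare each bin with 100% using one-sample tests with Bonferroni correction. Similar depths early and late indicate sustained, though not necessarily complete, inhibition. A return toward baseline indicates escape.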